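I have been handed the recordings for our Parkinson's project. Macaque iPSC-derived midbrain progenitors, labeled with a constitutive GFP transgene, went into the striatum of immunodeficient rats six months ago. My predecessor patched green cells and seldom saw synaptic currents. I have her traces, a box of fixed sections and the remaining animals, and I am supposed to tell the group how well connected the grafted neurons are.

I need to know which neurons she couldn't see. GFP can shut off during neuronal differentiation, so her green cells may be the youngest and least connected. The evidence for that is thin, so I'll check our tissue. I'll validate a donor-specific antibody on macaque cells, pick donor NeuN-positive cells with green hidden, and then count how many have enough native GFP to target. If many are dark, I'll patch dark cells, fill them with dye and confirm their origin afterward. Meanwhile, I'll tell the group that her traces describe GFP-positive cells and may understate connectivity.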